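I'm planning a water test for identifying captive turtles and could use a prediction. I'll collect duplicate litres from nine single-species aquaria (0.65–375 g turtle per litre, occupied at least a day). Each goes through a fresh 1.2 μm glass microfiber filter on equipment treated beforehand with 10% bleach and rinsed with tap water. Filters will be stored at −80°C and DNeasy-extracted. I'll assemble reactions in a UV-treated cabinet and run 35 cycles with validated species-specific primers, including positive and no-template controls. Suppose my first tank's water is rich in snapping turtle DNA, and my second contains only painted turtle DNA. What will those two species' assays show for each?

I picture the DNA leaving each turtle in cells and faeces. Some degrades and some free DNA passes through the filter, while more stays on the glass during extraction. But DNA-rich water would have to lose nearly everything to fail after 35 cycles, and even the lightest stocking here is dense by pond standards.

Could snapping turtle DNA stay on the funnel and enter the second sample? It would have to survive 10% bleach and rinsing, then reach a fresh filter in amplifiable amounts. With cleaning before each sample, I find that unlikely. The UV-treated cabinet limits later contamination, and no-template controls check the reagents, though only a filtered water blank would check the funnel.

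Could leftover bleach destroy the sample instead? After rinsing and dilution in a litre of organic-rich water, too little should remain. Storage at −80°C then preserves the captured DNA until extraction, and validated primers should amplify only their own target.

I expect both litres from the first tank to be positive for snapping turtle and negative for painted turtle, and both from the second to be positive for painted and negative for snapping. Positive controls should amplify, and no-template controls should stay blank.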